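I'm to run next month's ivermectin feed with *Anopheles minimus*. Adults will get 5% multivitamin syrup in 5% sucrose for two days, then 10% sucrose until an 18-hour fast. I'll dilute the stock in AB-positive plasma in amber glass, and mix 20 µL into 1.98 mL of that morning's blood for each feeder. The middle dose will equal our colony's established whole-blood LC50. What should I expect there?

Plasma and vitamins both catch my eye. Changing a test's vehicle or the animals' nutrition can shift sensitivity without any warning from the controls. Plasma meals overstate ivermectin's kill in this species and understate it in *An. dirus*, and nobody knows why. Should I expect well over half to die?

No, because that takes plasma replacing the blood. Mine is 20 µL in 2 mL, so the meal is 99% fresh whole blood, the normal preparation for this assay. As for vitamins, the marked LC50 rise belongs to *An. dirus* supplemented until the fast. Two days' worth causes no evident shift in *An. minimus*, and may help the controls survive.

I'll expect roughly 50% mortality at the middle dose, after allowing for baseline deaths, and follow the protocol as it stands.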